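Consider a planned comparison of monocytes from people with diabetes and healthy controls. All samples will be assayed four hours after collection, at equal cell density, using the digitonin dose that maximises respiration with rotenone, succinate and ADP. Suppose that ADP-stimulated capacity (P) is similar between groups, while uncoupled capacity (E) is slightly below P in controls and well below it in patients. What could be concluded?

Unequal sample age is the obvious objection, but both groups wait the same four hours.

A subtler difficulty is that the groups differ on a measurement for which the preparation was never validated. When preparation can itself suppress a measurement, a group difference may reflect tolerance of the procedure.

Here digitonin is calibrated without reference to E, and even the controls show a supposed ceiling below a rate already reached. Concluding that diabetes lowers electron transfer capacity would therefore be premature.

In mixed PBMCs, this calibration is biphasic, and its peak dose depresses E below P through an unidentified mechanism. Purified monocytes may share the problem. To find out, exclude FCCP overshoot and perform complete runs on control monocytes at several doses below the peak. Seek high values of both rates, with E about equal to P or, if phosphorylation is limiting, above it. Too little digitonin should sacrifice P, and too much should sacrifice E first. Then repeat the comparison at the chosen dose, retesting unusual patient samples at the doses on either side.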